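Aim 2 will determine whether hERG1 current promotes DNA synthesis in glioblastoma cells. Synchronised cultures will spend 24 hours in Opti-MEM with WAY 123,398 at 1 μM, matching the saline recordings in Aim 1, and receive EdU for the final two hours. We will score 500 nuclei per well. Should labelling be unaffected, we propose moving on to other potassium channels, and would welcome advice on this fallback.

Review. The fallback assumes that an intervention validated in one setting was delivered equally well in a second. Matching concentrations doesn't ensure matching activity when the surrounding fluid differs, and an intervention that quietly fails produces a very convincing negative. Aim 1 vouches for your drug in saline, whereas Aim 2 needs it to work in Opti-MEM. You could end up screening other channels while the right one sits in your discard pile.

This particular pairing is a known problem. Within about 15 minutes in that medium at 37°C, 1 μM WAY 123,398 blocks far less than it does in saline. Omitting serum doesn't prevent the loss, and whether binding, breakdown or something else causes it is unresolved.

Please make your first fallback a return to the rig. Incubate 1 to 40 μM drug in Opti-MEM for 15 minutes, and separately with cells for 24 hours. Measure tail-current block by each, against drug-free medium and fresh drug in saline. Repeat the EdU assay over that range, supporting any high-dose effect with a second blocker and an EAG-positive line lacking hERG1. Move to other channels only if labelling is unchanged at a dose that still blocks strongly after a day in culture.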